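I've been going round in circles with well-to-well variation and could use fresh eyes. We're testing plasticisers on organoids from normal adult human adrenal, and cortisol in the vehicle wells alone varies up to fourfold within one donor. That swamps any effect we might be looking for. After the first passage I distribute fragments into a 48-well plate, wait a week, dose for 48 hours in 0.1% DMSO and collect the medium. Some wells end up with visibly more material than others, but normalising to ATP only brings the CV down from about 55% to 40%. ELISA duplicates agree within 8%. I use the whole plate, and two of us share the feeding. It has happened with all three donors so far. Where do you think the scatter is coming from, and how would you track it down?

My bet is that wells receive different numbers of cortisol-producing cells. Fragments vary in zonal origin and stromal content, and ATP counts all living cells, which would explain why it only partly helps. Your ELISA looks fine.

The quickest fix is to make each well its own control. Collect a 48-hour baseline, wash, dose for 48 hours, and compare each well's ratio with the vehicle ratios. For more even seeding, sieve fragments to roughly 40 to 100 µm and remix between wells, or dissociate and reaggregate a few thousand counted cells per spheroid.

Next I'd suspect edge evaporation, since 24 of your 48 wells are on the perimeter. Fill those with PBS and randomise treatments within the rest. Feeding differences come third, because leftover medium carries cortisol and aspiration removes fragments, so agree on volumes and timing.

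To separate these, plot your existing vehicle values by position and feeder, then run one vehicle-only plate through two consecutive collections, with each of you handling alternate rows. Wells that keep their rank regardless of position implicate composition, an outer ring implicates evaporation, and stripes implicate handling.

If the ratios still vary by more than about 20%, use six or more wells per condition and try stimulating with 10 nM ACTH, which also makes inhibition easier to see. Include metyrapone as a positive control.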